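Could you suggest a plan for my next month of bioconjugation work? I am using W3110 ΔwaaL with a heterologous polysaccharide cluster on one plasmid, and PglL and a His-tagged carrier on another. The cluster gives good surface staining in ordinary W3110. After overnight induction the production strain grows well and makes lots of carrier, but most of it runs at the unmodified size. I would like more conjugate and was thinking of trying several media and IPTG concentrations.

Hold off on that screen, because it cannot remove a limitation in the strain. W3110 is a K-12 derivative and retains O-antigen genes despite making no O-antigen. In some systems they hold conversion to around a tenth when most of the carrier could be modified. Other systems work well with them present.

1. Establish your baseline on an unsaturated anti-His blot as ladder/(ladder + unmodified band), after background subtraction. Include a PglL-free control and probe a duplicate with glycan antiserum.

2. If the value is as low as it sounds, knock out wbbH through wbbL with Lambda Red and remove the marker. Leave wecA and anything else your pathway requires intact.

3. Put the same plasmids into both strains. Add 1 mM IPTG at an OD600 of 0.6-0.8 and harvest after 10-12 hours at 30 °C.

4. Repeat the blot and assay purified conjugate sugar per litre, since making less carrier can flatter the fraction.

Support for this deletion is narrow, so keep it only if it helps. Otherwise, turn to glycan supply and PglL expression.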